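The fly driver VGAT-Gal4 is meant to confine a genetic manipulation to neurons that release GABA. In larvae, it also reaches the insulin-producing cells that regulate growth. A change in body size may thus be attributed to GABA neurons when other cells are responsible.

Immunologists face a similar difficulty when sorting dendritic cells from mouse marrow cultured with FLT3L. The customary markers admit precursors that activate T cells poorly, so the dendritic cells seem weaker than they are. In each case, an unexamined population shares the label, and its properties are recorded under another's name.

**Worked case**

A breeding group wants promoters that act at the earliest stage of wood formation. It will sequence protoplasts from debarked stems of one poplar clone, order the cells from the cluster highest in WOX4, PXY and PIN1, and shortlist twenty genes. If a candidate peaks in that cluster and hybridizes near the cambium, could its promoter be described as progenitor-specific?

The candidate inherits its description from a three-gene rule, and so from whichever cells satisfy that rule. In poplar, ray parenchyma satisfies it, much as insulin-producing cells answer to the fly driver. Because most initials come off with the bark, the chosen cluster may be a ray endpoint. Rays in young xylem would also supply the hybridization signal, and the breeders could clone a ray promoter believing it marks progenitors.

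Findings vary between laboratories, so this needs testing. Simply subtracting the intruders, as in flies or marrow, would not do, since rays are one of the lineages to be ordered. Microdissect fibers from transverse cryosections, pitted vessels from tangential ones, and rays from the center of tangential ones. Sequence three replicates of each, and identify the endpoint clusters by agreement between transcriptome-wide correlation and shared upregulated genes. Then trace each endpoint's genes backward, and draw the shortlist from the putative origins that emerge.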